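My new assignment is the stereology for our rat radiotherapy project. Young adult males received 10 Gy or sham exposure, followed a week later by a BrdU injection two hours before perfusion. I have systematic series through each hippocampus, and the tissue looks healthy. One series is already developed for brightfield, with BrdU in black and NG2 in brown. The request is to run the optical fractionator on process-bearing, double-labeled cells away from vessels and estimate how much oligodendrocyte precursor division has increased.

The fractionator will give me an unbiased estimate of whatever I choose to count, so the cell definition comes first. BrdU marks any cell making DNA, and dividing microglia can label for NG2. Most keep their processes, and they live in the parenchyma, so they would pass both selection rules. Healthy-looking tissue is no protection. At this dose and interval I should expect microglial division to rise around eightfold, which means I cannot rely on the error canceling against shams.

I need Iba1 on the very cells I count, and that calls for a fresh fluorescent series.

1. I will label BrdU, NG2 and Iba1 together in irradiated and age-matched sham sections, first checking that both cell markers survive DNA denaturation.
2. I will keep systematic random sampling but collect confocal stacks at about 0.5 µm spacing. Labeling must wrap the BrdU+ nucleus, because an NG2+ process can simply be resting against a microglial cell.
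3. I will keep two tallies. Anything Iba1+ goes under microglia or macrophages, with its NG2 status noted. Nonvascular NG2+/Iba1− cells go under presumptive precursors.
4. I will stain further sections for NG2, Iba1 and PDGFRα, expecting PDGFRα in nearly every NG2+/Iba1− cell.
5. Alongside the fractionator totals, I will give both dividing populations per cubic millimeter for each subfield, stating age and time point.

I also want c, the proportion of NG2+/BrdU+ cells that are Iba1+, in each group. I have no dependable value to borrow. The precursor fold change is then the pooled fold change × (1 − c_treated)/(1 − c_sham).

If the new stain proves impossible, I will describe the brightfield counts as proliferating NG2+ cells that may include both precursors and microglia. Either way, a two-hour pulse cannot tell me whether the population expanded or produced oligodendrocytes.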